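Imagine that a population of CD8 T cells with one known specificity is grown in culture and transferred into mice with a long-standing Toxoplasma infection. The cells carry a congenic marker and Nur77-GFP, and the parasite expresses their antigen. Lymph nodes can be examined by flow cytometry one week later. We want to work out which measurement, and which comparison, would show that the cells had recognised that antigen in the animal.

Begin with what a useful signal must do: it must change when the antigen is removed and everything else is kept alike. This calls for time-matched mice infected with the parental strain, which lacks the antigen.

GFP reports receptor signalling, so it seems the natural choice. Yet in at least one chronic mouse Toxoplasma infection, expanded CD8 cells in nodes show similar GFP in both groups on day seven. The reason is unknown, but equal GFP plainly cannot be assumed to exclude recognition, because a division dye separates those same groups.

Dye is shared between daughter cells until repeated division leaves it indistinguishable from background. Define F as the number of fully diluted donor cells divided by all donor cells recovered from a node. Expect F to be around a half with antigen and a tenth without in that infection. Since the second value is above zero, the evidence lies in the difference:

D = F(antigen-expressing infection) − F(parental infection).

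Could inguinal nodes supply the second term, given that they do not drain the brain? They cannot, because F is about as high there as in deep cervical nodes. Subtracting one from the other would cancel the response. Both terms must come from the same node type in different infections.

The procedure follows.

1. Label the expanded cells with 10 μM CellTrace Violet for 20 minutes at 37 °C.
2. Give 4 to 5 million intravenously to each mouse in both groups, 5–6 weeks after infection.
3. On day seven, measure F per mouse and calculate D for each node type.
4. Use GFP as well only if it separates the infections in a few mice at that harvest time, with antigen-stimulated cultured donors confirming that the reporter responds.

Dye carries no record of where or when division occurred. When D is clearly above zero, conclude that the cells recognised antigen somewhere in the host, even if GFP is equal.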